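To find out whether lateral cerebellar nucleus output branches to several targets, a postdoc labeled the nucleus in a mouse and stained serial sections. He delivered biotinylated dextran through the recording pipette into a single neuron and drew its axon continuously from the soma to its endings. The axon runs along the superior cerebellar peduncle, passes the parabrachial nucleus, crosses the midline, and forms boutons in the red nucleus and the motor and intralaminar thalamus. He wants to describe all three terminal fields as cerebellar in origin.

Labeling in a distant region can be assigned to the cerebellum only if the cells that supplied it are known. That becomes doubtful when AAV1-Cre is injected into the cerebellar nuclei. Despite a tidy spot, virus can infect parabrachial neurons, probably by flowing along the superior cerebellar peduncle, and their targets then appear in the map.

Here, however, the tracer went into one neuron, and every ending was followed back to its soma. An axon that merely passes the parabrachial nucleus still belongs to the cell from which it was drawn. Even the intralaminar boutons, which lie in territory that also receives parabrachial input, have a known source. No search for parabrachial infection is needed.

He should go ahead and report all three fields as branches of a lateral nucleus neuron. The usual presentation will do: show the soma within the nuclear boundaries, register the drawing to an atlas, and plot the boutons by region. These are established cerebellar targets, and the reconstruction shows that one cell can reach them all.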